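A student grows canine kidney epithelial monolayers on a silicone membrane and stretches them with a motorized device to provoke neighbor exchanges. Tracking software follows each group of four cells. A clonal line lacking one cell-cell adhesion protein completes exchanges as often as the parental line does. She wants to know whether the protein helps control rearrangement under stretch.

**What should she do first?** She should mix labeled knockout cells with parental cells and classify quartets by which separating, joining and surrounding cells are mutant, distinguishing one mutant from two in each pair.

**Why aren't the pure cultures enough?** Competing junctions can respond to relative adhesion. Loss from every cell may leave the contest even, while loss from selected cells tips it.

**Which result would implicate the protein?** Particular mixed classes would show more failures per quartet scored than both pure knockout cultures and fully parental neighborhoods on the same membrane.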